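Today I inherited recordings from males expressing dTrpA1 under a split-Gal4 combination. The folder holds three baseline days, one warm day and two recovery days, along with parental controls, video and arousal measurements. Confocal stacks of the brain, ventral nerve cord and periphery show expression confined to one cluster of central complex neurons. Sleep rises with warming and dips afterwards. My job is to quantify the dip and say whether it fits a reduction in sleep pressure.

Could the rise and the dip come from different parts of the nervous system? That becomes a concern when a brain driver also labels the ventral nerve cord, because warming activates both populations and the cord cells may produce what looks like a rebound. In that case I would repeat with tsh-Gal80 and examine each phase.

Here the cord has been imaged, and expression is confined to the brain cluster. There is no cord expression to subtract, so I will analyse the recordings I have.

For each fly, I will subtract baseline sleep from sleep over the same clock hours on the warm day and on each recovery day. I will then subtract the mean change in each parental control, which accounts for the effects of heat, and report confidence intervals. The video and arousal measurements will tell me whether the stillness was sleep.

If the dip holds against both controls, I will describe it as a negative rebound following activation of these brain neurons, consistent with reduced sleep pressure.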